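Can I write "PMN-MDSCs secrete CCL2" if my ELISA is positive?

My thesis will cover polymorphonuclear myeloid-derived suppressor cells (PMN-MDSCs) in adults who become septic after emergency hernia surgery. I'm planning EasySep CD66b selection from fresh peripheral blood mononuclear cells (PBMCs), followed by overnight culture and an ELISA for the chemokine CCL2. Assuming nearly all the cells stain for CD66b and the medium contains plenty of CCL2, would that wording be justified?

That evidence wouldn't be enough. When you use this kit on fresh PBMCs from adults with surgical sepsis, you get monocytic cells too. They are CD14⁺ and CD66b-low, while the granulocytic cells are CD14⁻ and CD66b-high. Both raise your CD66b purity, and both share the medium you will assay. Monocytes can make a lot of CCL2, so a minority could account for much of the signal.

How large that minority usually is remains an open question. Find out for a few products in each of your patient groups:

1. Take some cells before plating and block their Fc receptors.
2. Stain with a live/dead dye plus CD66b, CD14 and CD15.
3. Run a matching tube without the CD66b antibody to see where positivity begins.
4. Gate live singlets generously. A tight granulocyte scatter gate would hide the cells you are looking for.
5. Put CD14 on one axis and CD66b on the other. Count the entire CD14⁺ CD66b-low population, including its tail below the positivity line. Don't let CD15 decide, because it can distinguish these subsets badly in septic PBMCs.

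Now ask whether that many monocytic cells could plausibly produce a meaningful part of your CCL2. If they couldn't, go ahead and leave CD14 in your regular purity stain. If they could, write "CD66b⁺ cells from PBMCs secrete CCL2" and give the granulocytic and monocytic percentages beside it.

Should your thesis need the granulocyte claim, the first thing I'd try is sorting CD66b-high CD14⁻ cells, or taking out CD14⁺ cells ahead of the selection. Added handling can cost you granulocytes or activate them, which would itself alter secretion. Look again at composition, recovery and activation, and run the ELISA on whichever preparation holds up.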